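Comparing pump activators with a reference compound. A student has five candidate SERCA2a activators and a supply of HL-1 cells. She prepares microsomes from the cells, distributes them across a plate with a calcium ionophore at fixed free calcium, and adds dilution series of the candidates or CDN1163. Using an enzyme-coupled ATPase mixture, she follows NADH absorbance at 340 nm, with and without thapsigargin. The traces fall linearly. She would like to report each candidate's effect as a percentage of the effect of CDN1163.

These traces arise because each ATP hydrolysed yields an ADP, which pyruvate kinase and lactate dehydrogenase couple to the oxidation of one NADH. The slope therefore measures ATP turnover, and the part abolished by thapsigargin belongs to SERCA.

CDN1163 can be a misleading standard when intact HL-1 cells are challenged with caffeine. There it both raises the calcium peak and slows the decay, possibly by affecting Na⁺/Ca²⁺ exchange, so one scores against vehicle and checks half-decay in every well. This student, however, measures ATP turnover in microsomes at fixed calcium. Clearance from a cytosol contributes nothing to her signal, and she can normalise to the reference as planned.

1. Fit the linear part of each trace and express the loss of absorbance per minute as a positive rate.
2. Subtract the matching thapsigargin rate to obtain the SERCA rate, v.
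3. Make the routine check that the coupling enzymes keep up, by adding ADP to microsome-free wells with and without compound. NADH should be consumed much faster than in the assay.
4. Calculate the stimulation at each concentration as S = v − mean vehicle v, using wells from the same plate and preparation.
5. Report 100 × S / S(reference), where the reference is a stated, maximally effective concentration of CDN1163. Vehicle is then 0% and CDN1163 is 100%.
6. Plot these values against concentration, and give the maximal effect and EC₅₀ with their uncertainty. Withhold EC₅₀ if no plateau appears, and describe bell-shaped curves separately.

The resulting table is a fair comparison of ATPase stimulation at her chosen calcium concentration. Potency and order may differ in living cells, so she should label it as a microsomal result.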